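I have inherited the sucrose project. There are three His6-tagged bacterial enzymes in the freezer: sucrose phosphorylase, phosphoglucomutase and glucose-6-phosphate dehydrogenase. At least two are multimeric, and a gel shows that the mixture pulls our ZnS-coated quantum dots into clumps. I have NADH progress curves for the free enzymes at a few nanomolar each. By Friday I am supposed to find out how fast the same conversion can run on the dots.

I should load the enzymes one at a time, in the order they react. Buffer and dots go in first, then phosphorylase, then mutase, then dehydrogenase, with gentle mixing and a 10-minute wait after each.

A single cocktail would be easier, but these tags bind quickly and tightly. Arrival order probably fixes which enzymes become neighbors, and therefore how well intermediates pass between them. I expect less flux from a cocktail, and less again from loading backward.

I will also try dividing the dots into thirds and adding one portion ahead of each enzyme, keeping 10 minutes between additions. That can raise flux further, presumably because fresh surface captures more protein.

The neighbor explanation is unconfirmed and results vary between labs, so I need my own check. I will run both versions against premixed and dot-free controls in triplicate, at identical enzyme concentrations. Every tube gets the same final incubation before sucrose, phosphate and cofactors. Then I will read NADH with the shaker off and keep the fastest preparation.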